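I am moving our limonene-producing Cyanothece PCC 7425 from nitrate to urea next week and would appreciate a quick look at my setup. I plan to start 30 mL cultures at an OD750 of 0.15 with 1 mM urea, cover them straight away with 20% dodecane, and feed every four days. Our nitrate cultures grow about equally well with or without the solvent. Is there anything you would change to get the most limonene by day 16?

I would move the dodecane addition to 72 hours. Tolerance on nitrate does not carry over to dilute urea cultures, where immediate exposure slows growth and costs more limonene than it captures early on.

Alongside those flasks, include some covered immediately and some never covered, with three of each. Express growth as a fraction of that in the solvent-free flasks, and keep the timing that gives the most total limonene per culture volume. Three days is only a lightly tested starting point, so wait longer or inoculate more densely if growth still suffers.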